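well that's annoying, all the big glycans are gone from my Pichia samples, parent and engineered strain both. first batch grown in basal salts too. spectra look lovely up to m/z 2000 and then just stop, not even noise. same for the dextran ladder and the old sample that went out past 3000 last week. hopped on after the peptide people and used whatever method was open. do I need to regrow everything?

No, don't regrow anything. The peptide method almost certainly stops acquiring at m/z 2000. Missing glycans would still leave baseline noise, and basal salts can't explain the ladder and old sample stopping at the same place.

1. Compare the acquisition range in today's file with last week's. If it does extend past 2000, check whether the display or export was cropped, as your data may still be there.
2. Load last week's method, or set the range to about m/z 1000 to 5000. Loading the whole method is better because it also restores the other settings that affect large glycans.
3. Run the dextran ladder, recalibrate and check that the old sample goes past 3000 again. If it still stops dead, ask whoever runs the instrument to check for another mass limit.
4. Reacquire your samples, since anything outside the range was never recorded. If this is MALDI, the existing spots will probably do. Otherwise, use the leftover glycans.

Only if the controls recover and the new samples still lack big glycans is it worth checking the prep, then comparing basal salts with your old medium. Save a copy of the method under your own name and shoot the ladder first each session.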